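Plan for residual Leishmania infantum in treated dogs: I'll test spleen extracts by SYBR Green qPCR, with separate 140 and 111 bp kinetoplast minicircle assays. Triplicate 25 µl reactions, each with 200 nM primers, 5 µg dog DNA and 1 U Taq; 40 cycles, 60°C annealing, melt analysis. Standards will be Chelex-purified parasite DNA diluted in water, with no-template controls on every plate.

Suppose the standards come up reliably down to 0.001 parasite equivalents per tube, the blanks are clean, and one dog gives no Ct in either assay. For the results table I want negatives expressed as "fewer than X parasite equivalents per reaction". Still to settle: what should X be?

SYBR Green binds any double-stranded DNA, and 5 µg in 25 µl is roughly ten to fifty times a usual genomic load. That much dog DNA raises background fluorescence, competes for dye and can inhibit amplification, so the weakest positives disappear first. Standards in water escape all this, and clean blanks say nothing about it. Both assays share the load, so both could miss the same infected dog.

X therefore can't be set at 0.001, and may be much higher. I'll dilute parasite DNA into 5 µg of uninfected dog spleen DNA and take X as the lowest level detected in about 95% of replicates. I'll also retest this dog's extract diluted tenfold, with and without a small spike.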